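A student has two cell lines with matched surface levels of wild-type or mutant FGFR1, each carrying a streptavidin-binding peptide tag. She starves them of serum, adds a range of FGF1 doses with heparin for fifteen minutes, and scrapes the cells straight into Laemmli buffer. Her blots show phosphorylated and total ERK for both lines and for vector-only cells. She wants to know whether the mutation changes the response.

Keep FGF1 and compare the dose responses in the usual way.

**1. When would FGF1 be a poor first choice, and does that apply here?**

FGF1 can bind streptavidin-agarose directly. When ligand recovered on that resin is the readout, this background can pass for receptor binding, so FGF2 is the better starting ligand. Her cells went straight into sample buffer. The tag was never used for capture, and no resin contributes to her signal.

**2. How should she analyze the blots?**

She should use exposures in the linear range, divide phosphorylated ERK by total ERK in each lane, and plot that ratio against dose across independent experiments. Unstimulated cells give the baseline, while vector-only cells show how much of the response comes from endogenous receptors.

**3. What would a lower mutant curve mean?**

With surface levels matched, a reproducibly lower curve would indicate weaker FGF1-induced signaling to ERK. It would not identify the defective step, since ligand binding, dimerization and kinase activity all contribute to that response.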